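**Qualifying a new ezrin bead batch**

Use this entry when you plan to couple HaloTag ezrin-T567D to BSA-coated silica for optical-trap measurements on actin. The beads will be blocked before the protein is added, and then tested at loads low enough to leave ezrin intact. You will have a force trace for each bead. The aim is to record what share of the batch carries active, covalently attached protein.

1. Coat EDC/sulfo-NHS-activated carboxyl silica at 9 mg/ml with 17 μM ligand-bearing BSA, and a parallel lot with control BSA. Ligand-free beads exposed to the fusion can bind actin once, so counting all binders can overstate anchoring. This has been noticed only in passing, and its cause and frequency remain open.

2. Block both lots, add the full fusion and wash identically. Buffer-only and tag-only controls cannot expose adsorbed active ezrin.

3. Test 50 to 100 beads per lot before excluding any. Follow each first event for about ten typical rebinding intervals, since short scans can miss genuine repeats.

4. Record results with and without single-event beads, because excluding them is not a proven improvement.

5. If ligand-free beads repeat, revisit washing or blocking, since repetition will not distinguish the lots.

6. If they are silent, score normally with an upper bound on background, unless coupled beads often bind just once. In that case, check for slow rebinding or pulling damage.

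7. If they bind once while coupled beads repeat, require two events to call a bead active.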